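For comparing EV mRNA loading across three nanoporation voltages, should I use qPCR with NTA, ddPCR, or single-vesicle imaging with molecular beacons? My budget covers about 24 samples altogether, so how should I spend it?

Use RT-qPCR with NTA, reporting both copies per particle and total copies per producer cell, since voltage also changes vesicle release.

Run three voltages plus a plasmid-exposed, unpulsed control on four independent days, making 16 samples. Spend six more on RNase with and without detergent for three preps at the best voltage, and two on medium blanks. Keep harvest time fixed. The first 16 hours after pulsing is a reasonable window, since loading can peak around 8 hours and fall while release continues, though your cells may differ. Record viability, and include DNase treatment and no-RT wells, because plasmid carryover mimics loading.

Swap to ddPCR, still with NTA, if Cq values exceed about 30 or you expect differences under twofold. Beacon imaging is only worth the setup cost if you need the fraction of vesicles loaded.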